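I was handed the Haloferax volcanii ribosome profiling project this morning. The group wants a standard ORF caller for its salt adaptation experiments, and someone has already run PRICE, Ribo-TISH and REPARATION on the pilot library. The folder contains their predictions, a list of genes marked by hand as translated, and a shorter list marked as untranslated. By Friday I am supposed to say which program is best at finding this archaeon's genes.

My first decision is what "finding" means, since that could outweigh everything else. I am tempted to join the tables on stop position. But in bacteria, Ribo-TISH and PRICE often call little pieces inside genes, and an in-frame piece ends exactly where its gene does. Stop matching would give it full credit, as would accepting any overlap. Loose overlap can inflate sensitivity roughly tenfold. I don't know whether that carries over to an archaeon, so I need to measure it here.

First, I'll put the coding coordinates into stranded BED files and ask for one prediction that covers 70% of the gene, with the gene also covering 70% of that prediction:

`bedtools intersect -u -s -f 0.7 -r -a hvo_translated.bed -b caller.bed | wc -l`

The fraction excludes scraps, `-r` excludes oversized calls, `-s` enforces the strand, and `-u` stops me from counting a gene twice. Dividing by the number of translated genes gives my headline sensitivity.

Next I'll rerun with `-f 0.01` and `-f 0.9` and tabulate all three. If a caller's values barely move, its lengths are about right. If they collapse, I'll open the genes that pass only at 1% in a browser and see whether I'm looking at nested pieces or overlapping neighbors.

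The group will want protein products, so frame matters too. Overlap ignores frame, so I'll additionally require the qualifying prediction to share the gene's stop.

Then I'll put the untranslated list through the same rule and take the unmatched fraction as specificity. Otherwise a program could win by calling everything. Predictions outside both lists stay unscored, since I don't know their status.

On Friday I should mention that 70% is a convention that tolerates some disagreement over starts. Confirming exact starts or real internal ORFs would take something like initiation-site profiling.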